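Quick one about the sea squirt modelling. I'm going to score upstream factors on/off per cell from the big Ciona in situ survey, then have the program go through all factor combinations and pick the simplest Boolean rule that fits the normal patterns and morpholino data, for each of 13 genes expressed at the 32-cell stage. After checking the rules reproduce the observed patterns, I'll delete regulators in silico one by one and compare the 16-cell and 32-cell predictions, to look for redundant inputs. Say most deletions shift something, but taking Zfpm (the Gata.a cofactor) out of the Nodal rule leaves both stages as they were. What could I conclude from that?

The comparison hinges on the rule being fitted to normal and morphant embryos, while the deletion is tested only on normal ones. A simplest-rule search would drop Zfpm unless something required it, so it is presumably there to explain a knockdown. It can be needed in that setting yet distinguish no cells that the remaining inputs don't already distinguish normally. There is no contradiction, and removing a condition from a rule differs from removing the protein.

Could the redundancy be an artefact of the fitting? On/off mRNA scores miss protein levels and delays, and those errors needn't cancel between the full and reduced rules. To overturn your result, though, another input would have to be misassigned in precisely the cells or stage where Zfpm matters. With an invariant lineage, single-cell scoring and knockdown constraints, that seems unlikely, and your 16-cell comparison checks for premature expression.

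You could conclude that Zfpm gives Nodal redundant spatial and temporal information at these stages, at on/off resolution. Regulation rewired to bypass Zfpm should therefore preserve the normal pattern, which you could test with a modified Nodal reporter. That doesn't imply that Zfpm knockdown is harmless, or that expression levels and later stages are unaffected.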